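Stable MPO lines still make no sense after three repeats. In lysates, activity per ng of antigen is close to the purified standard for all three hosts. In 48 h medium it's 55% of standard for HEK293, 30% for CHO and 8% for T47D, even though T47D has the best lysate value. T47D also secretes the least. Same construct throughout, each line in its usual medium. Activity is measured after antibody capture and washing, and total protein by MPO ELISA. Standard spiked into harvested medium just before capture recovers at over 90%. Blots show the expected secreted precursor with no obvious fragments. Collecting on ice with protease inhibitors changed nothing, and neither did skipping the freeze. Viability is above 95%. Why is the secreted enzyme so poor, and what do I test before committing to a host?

My best bet is that peroxide is inactivating MPO during its 48 hours in medium, which a spike at harvest would miss and careful collection can't undo. Host and medium are confounded, so don't choose yet.

1. Test peroxide damage first. Cells and light-exposed media generate peroxide, which destroys activity while sparing antigen, probably hitting low secretors hardest. T47D's usual RPMI also lacks the scavenger pyruvate, whereas F-12 and many DMEMs contain it. Grow each host with and without catalase (start near 0.5 µM), replacing the medium every 24 hours and pooling harvests identically. Include untransfected cells with catalase as a blank. Loss prevented by catalase confirms it. To see what the medium contributes, incubate standard at sample concentrations in each cell-free medium, fresh and conditioned, for 0, 6, 24 and 48 hours at 37°C, with and without catalase, including a buffer/BSA control. Wash thoroughly after capture, since catalase consumes assay peroxide.

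2. Less likely, the secreted precursor may lack haem, even when the retained enzyme is fully loaded. Suspect this if a 4 to 6 hour harvest is poor despite saturating catalase. Try 2 to 5 µM hemin during expression, with a hemin-only blank.

3. The assays may treat precursor and mature standard differently. If neither fix helps, check against recombinant proMPO, although this alone would hardly explain a sevenfold spread.

Then compare all three hosts in one medium with 1 mM pyruvate and matched serum, protected from light, at 12, 24 and 48 hours. Include catalase, renewed daily, at a dose where specific activity has plateaued in all three, and add 50 nM at collection. Choose on active enzyme per cell per day. If nothing closes the gap, use HEK293 with daily harvests.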